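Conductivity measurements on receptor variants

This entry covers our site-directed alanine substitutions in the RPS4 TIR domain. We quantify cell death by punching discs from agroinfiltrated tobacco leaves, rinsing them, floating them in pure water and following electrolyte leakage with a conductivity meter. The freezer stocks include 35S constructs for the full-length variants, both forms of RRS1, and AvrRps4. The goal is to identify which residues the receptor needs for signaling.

The customary design measures leakage from the full-length pair only, but that overexpressed pair can kill cells despite a TIR defect. A more precise readout does not remove this masking.

1. Also build each variant into residues 1–250 with C-terminal GFP, and express it alone, because the fragment can expose hidden defects.

2. Include wild-type and GFP-only patches on every leaf, because responsiveness varies between leaves.

3. Run full-length variants with RRS1-SLH1, and separately with RRS1 plus AvrRps4, because wild-type RRS1 inhibits the autoactive form.

4. Follow leakage in both formats until the wild-type curves plateau, so that weak responses stand out.

5. Blot parallel samples before collapse, because scarce protein also lowers leakage.

6. Record impairment when either format shows reproducibly reduced leakage at normal protein levels. A normal full-length curve does not cancel a fragment defect.

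7. Include a neutral substitution where available, and check disagreements in Arabidopsis, because the fragment has had little validation and may flag changes that plants tolerate.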